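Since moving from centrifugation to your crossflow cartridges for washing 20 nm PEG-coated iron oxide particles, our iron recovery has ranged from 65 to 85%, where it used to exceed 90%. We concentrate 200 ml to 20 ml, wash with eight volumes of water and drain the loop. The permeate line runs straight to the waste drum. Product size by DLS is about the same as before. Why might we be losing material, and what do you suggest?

My best bet is that the missing iron is still in the cartridge and tubing, as undrained concentrate and a loose layer on the membrane. With a final volume of 20 ml, just 3 to 7 ml left behind would explain your whole loss, and inconsistent draining would explain the scatter.

On the next run, close the permeate line after washing and recirculate gently for five to ten minutes. Push the product out through the lowest point with a syringe of air, then recirculate two rinses of about one loop volume each. Assay these separately before pooling. If dilution matters, concentrate further beforehand or shorten the tubing.

The next possibility is particles sticking to the membrane, suggested by lasting brown staining and water flux that stays low after rinsing. Reduce the transmembrane pressure, starting around 0.2 to 0.3 bar, keep the crossflow up, and wash at 40 to 50 ml before the final concentration. If sticking persists, try another membrane material, such as regenerated cellulose.

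Particles could also be going into the waste drum. Over concentration and eight washes, just 2% passage loses nearly 20% of the product, and the permeate may look almost colourless. Unchanged DLS does not exclude this, since it favours larger particles. Collect the concentration and wash permeates separately, and if they contain iron, spin some through a 10 kDa filter. Retained iron indicates particles, so check cartridge integrity and, if it passes, move to a tighter cutoff, typically 30 to 100 kDa. Iron that passes through is dissolved and should be washed out anyway.

One iron balance will separate these causes. Record the volumes of feed, product, rinses and permeates, and digest aliquots fully in acid before ICP or a ferrozine assay. Whatever remains unaccounted for is probably bound in the cartridge. Keep centrifuging any critical batches until recovery is back above 90%.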